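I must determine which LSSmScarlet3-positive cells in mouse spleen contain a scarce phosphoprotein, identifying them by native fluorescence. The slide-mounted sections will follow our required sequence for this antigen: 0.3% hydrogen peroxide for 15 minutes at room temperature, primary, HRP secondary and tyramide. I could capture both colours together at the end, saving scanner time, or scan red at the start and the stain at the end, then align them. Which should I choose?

The options differ in whether one signal is recorded before or after the processing needed for the other. Processing acts on the whole specimen, so a late measurement reports only what withstood it. Convenience is worth having only if the signal is known to last.

Here the reporter would have to withstand an oxidant. With a single final scan, I might find no red cells, or assess the phosphoprotein only in strong expressers and mistake them for the whole population.

I'll scan twice. Even at 0.3%, a 15-minute peroxide block can quench LSSmScarlet3 entirely, whatever its stability under other stresses. I would ordinarily design the block out, but this antigen's protocol requires it. So I'll record red fluorescence in PBS before any peroxide touches the slide, with a nuclear counterstain for landmarks, then stain, rescan and register the images. After checking alignment on a pilot section, I'll define reporter-positive cells solely from the first scan.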